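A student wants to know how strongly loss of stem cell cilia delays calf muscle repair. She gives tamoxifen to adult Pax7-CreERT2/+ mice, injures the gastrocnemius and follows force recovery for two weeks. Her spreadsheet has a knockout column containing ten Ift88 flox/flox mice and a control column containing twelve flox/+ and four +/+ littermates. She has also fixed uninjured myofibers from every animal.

**1. Which animals belong in her control column?**

Only the four +/+ mice belong there. Tamoxifen leaves the stem cells of her flox/+ mice with one working Ift88 allele, which can reduce both ciliation and regeneration. She should give those twelve their own column and recalculate the knockout effect against +/+.

**2. How far could her original layout mislead her?**

The observed gap equals the real gap times (1 − ph). Here p, the proportion of heterozygotes among controls, is 0.75, and h is their deficit as a fraction of the knockout's. Supposing h is 0.4, she would see only 70% of the real gap. Adding mice in the same proportions would leave that bias intact.

**3. How can she judge how affected her heterozygotes are?**

Existing evidence is slight, so she should calculate h = (control − heterozygote)/(control − knockout) herself. She can use force recovery and each mouse's percentage of PAX7-positive cells bearing a shaft stained for detyrosinated tubulin. With so few controls, a nonsignificant difference would not justify recombining the columns.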